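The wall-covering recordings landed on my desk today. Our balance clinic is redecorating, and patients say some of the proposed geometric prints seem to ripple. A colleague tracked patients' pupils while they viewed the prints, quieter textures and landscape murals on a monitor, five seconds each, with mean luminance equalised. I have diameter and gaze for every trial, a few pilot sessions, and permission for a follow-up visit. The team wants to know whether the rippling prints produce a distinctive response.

My first instinct is to let the light reflex pass and average the last three seconds. But luminance is matched, and responses to different image types can split as early as 350-500 ms. Patterns that seem to move may briefly shrink the pupil, with recovery starting near one second. I could throw away the distinctive part and report the rebound as dilation.

So the main decision is made: my primary score is diameter minus baseline, averaged from zero to five seconds for every image. The initial common stretch will weaken differences only a little.

I'll overlay the pilot traces to see where they part. The expected timing has little evidence behind it and may not suit our patients or monitor. If the images were brighter than the preceding screen, the reflex could dominate longer. Any trimming must stop where the overlap stops, and I won't assume the reflex ends there.

A fall and rise could average to nothing, so I also need diameter = a + b × time, fitted around 400-650 ms unless the pilots suggest otherwise. I'll compare b within patients, looking for negative values.

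Five seconds will water down a transient. I'm committing now to additional early and late means, divided at two seconds. The report gets complete curves and a sentence on whether losing the first second changes the answer. Where curves flatten, I'll check raw size, because around 8 mm there is hardly room to dilate.

Would a dip reflect the rippling itself? Bold, fine stripes might do it anyway. For the follow-up, each print needs a non-rippling twin with similar luminance, colour and shapes, ideally also contrast and spatial frequency.

Once recording ends, I'll collect everyone's motion rating for each print. Comparing patients who do and don't see the same print ripple holds the image constant, provided their gaze is similarly stable. I may have few such cases. Unless these checks support perception, my wording stays at "print-specific response".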